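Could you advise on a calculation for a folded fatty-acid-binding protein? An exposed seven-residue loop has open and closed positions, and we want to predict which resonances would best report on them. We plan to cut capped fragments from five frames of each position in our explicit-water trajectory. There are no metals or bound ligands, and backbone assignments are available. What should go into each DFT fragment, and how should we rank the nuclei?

In deciding what to include, separate the neighbours that define a state from those that are merely passing through. The latter are averaged in a measurement. Put them into a small number of static models and each model is pushed in its own direction, so that members of one state disagree for reasons unrelated to that state.

Nearby residues define your loop positions, while most water on an exposed loop is transient. Including it could make open and closed appear indistinguishable at sites that would be good reporters. This can wipe out most of the separation in a disordered peptide sampled five times per state. Laboratories have had mixed results, however, and a folded protein may behave differently, so treat it as a possibility to check.

Start with UCBShift-X or SPARTA+ on the whole frames, as such predictors can do at least as well as DFT at separating peptide conformations. For DFT, relax the structure inside frozen water, then discard the solvent. Give each residue a capped fragment containing all residues within 4 Å, and use COSMO alone (ε = 78.4). Expect low amide proton shifts. That bias should mostly cancel, except perhaps where closure replaces a bond to water with an internal one.

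Rank every nucleus, whatever its atom type, by the difference in means over the pooled standard deviation, with 3.29 as the cutoff. First put two loop residues through this both with and without their nearest waters. If the hydrated versions mainly show more scatter, finish the loop in continuum only.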